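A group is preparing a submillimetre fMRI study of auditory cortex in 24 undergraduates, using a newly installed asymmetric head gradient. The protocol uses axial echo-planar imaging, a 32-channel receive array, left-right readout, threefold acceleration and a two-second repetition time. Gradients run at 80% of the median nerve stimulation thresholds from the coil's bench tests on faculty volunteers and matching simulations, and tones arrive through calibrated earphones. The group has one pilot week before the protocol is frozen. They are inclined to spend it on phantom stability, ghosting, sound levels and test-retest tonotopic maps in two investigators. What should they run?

The tightest margin in this protocol is probably the participants' tolerance of gradient switching. Running at 80% of a median threshold does not put everyone below threshold. If individual thresholds have a standard deviation of 20% of the median, about one person in six would feel stimulation, or four of the 24. That assumes undergraduates resemble faculty, whereas age, head size and how far the shoulders let someone enter the coil could all shift the distribution. The direction and size of that shift are uncertain, and simulations that match the faculty results cannot establish it.

Submillimetre imaging uses long trains of rapid reversals, here on the left-right axis, which could produce tingling or twitching around the face and scalp. A sensation tolerated for seconds on the bench may cause movement or withdrawal over an hour. Slower switching would relieve it, but would lengthen the readout and change distortion, echo time and the pitch of the scanner noise. A correction after the freeze would therefore alter the auditory experiment itself.

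The other plausible failures are already covered. Phantom runs should expose drift and ghosting, while sound measurements and repeated tonotopic maps should reveal serious masking or insufficient signal after acceleration. Concomitant fields from the asymmetric design should show up as image artefacts in those same scans. However, two motivated investigators could produce excellent maps while saying almost nothing about how students will tolerate the sequence.

The group should spend the first two days, with ethical approval, testing about a dozen undergraduates in the actual array, earphones and head position. The real readout should be stepped up towards the intended level, stopping at reported sensation, with a full-length run for those who remain comfortable. Echo spacing should then be set to leave a margin below the lowest threshold observed, and the planned checks run on that final sequence.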